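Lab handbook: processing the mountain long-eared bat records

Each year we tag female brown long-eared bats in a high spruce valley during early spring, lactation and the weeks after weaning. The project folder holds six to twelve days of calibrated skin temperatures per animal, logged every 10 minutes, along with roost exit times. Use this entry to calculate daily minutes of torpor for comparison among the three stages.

A quick analysis anchored on modal or pre-emergence temperature can undercount torpor, especially in spring and after weaning, because skin may stay cold for days and even at departure.

1. Pool each bat's valid readings to capture warmth whenever it occurs.
2. Subtract 3°C from her 80th percentile. This cutoff is unvalidated, so try other margins too.
3. Check on her trace that the percentile falls among truly warm readings, which requires over a fifth to be warm. Otherwise, report her durations as lower bounds.
4. Total each day's runs of two or more readings below the cutoff, since single dips may be noise.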